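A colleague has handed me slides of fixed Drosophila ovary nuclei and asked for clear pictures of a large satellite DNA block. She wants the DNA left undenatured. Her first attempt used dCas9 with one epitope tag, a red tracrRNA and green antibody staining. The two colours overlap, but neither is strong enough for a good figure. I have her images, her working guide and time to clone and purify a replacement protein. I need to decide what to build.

My instinct is to add just a few tags and leave dCas9 mostly alone. That would waste the cloning. With ALFA tags and two-layer detection, three in a row look much like one. From there the return is close to linear up to twelve, so six on each terminus should be about twice as bright as three on each.

Could spacing substitute for number? Short linkers make no measurable difference, so no. Could I use twelve on each terminus? That gives less labelling and a dirtier background, possibly because the protein suffers.

I will therefore clone six ALFA tags, dCas9, another six and a histidine tag, retaining the usual five-residue glycine-serine linkers between repeats.

I also need the right detector, since directly labelled nanobody does not obviously benefit from up to six tags. I will buy the minibody, in which the anti-ALFA nanobody is attached to rabbit Fc.

At the bench, I will bind the complex containing Atto550 tracrRNA, wash, post-fix and block. Minibody goes on at 1:500 in 1% BSA/PBS, humidified, for sixty minutes at 37°C. Three five-minute rinses in PBS come next, then sixty minutes at 37°C in Alexa 488 anti-rabbit at 1:100. After more washing, I will dehydrate, air-dry and mount with DAPI. Slides lacking guide will tell me how to adjust the antibodies.

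I am borrowing a design with little evidence beyond a plant centromere repeat, so I should test it in flies. I will run a single-ALFA protein alongside at equal concentration, confirm colour overlap, and measure 25 to 50 nuclei for each. My score is (green foci − green background) / (red foci − red background), with background read from empty parts of the same nucleus. If binding drops, both colours fade and that score could still look healthy, so I will check absolute brightness and background before making her figure.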